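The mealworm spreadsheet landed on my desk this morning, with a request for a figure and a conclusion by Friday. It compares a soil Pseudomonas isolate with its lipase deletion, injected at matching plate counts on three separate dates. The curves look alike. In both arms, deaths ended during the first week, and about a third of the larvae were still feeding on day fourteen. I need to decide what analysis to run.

I should run the standard log-rank test, stratified by injection date, on the data I have. I would ask for a lower dose first if the parent had killed everything, because a mildly defective mutant can keep pace when hosts are overwhelmed. With a third surviving the parent, this assay already leaves room for weaker killing to show.

I will censor the survivors at day fourteen, plot both curves, and give death times and final survival with their uncertainty. If the test agrees with my impression, I will report no detected lipase effect at this injected dose.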